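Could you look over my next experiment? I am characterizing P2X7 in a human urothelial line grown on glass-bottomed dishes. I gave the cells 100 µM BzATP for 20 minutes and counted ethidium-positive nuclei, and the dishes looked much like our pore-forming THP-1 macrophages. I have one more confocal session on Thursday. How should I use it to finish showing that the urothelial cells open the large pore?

Spend Thursday testing TO-PRO-3 alongside ethidium. Cells can match your macrophages with a dye as small as ethidium and still exclude the larger one.

Give each dye its own dishes of both cell types, with vehicle, BzATP, and BzATP plus a selective antagonist. Film for at least 20 minutes, then compare positive fractions and onset times, because final counts conceal delayed entry. Antagonist-sensitive uptake of both dyes supports the pore. If TO-PRO-3 enters only the macrophages, report ethidium permeability with no detectable large pore under your conditions.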